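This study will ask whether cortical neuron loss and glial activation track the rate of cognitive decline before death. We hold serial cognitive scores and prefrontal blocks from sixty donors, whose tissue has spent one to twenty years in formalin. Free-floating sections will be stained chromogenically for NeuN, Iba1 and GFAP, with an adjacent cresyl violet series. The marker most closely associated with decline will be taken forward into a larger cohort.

**Antibody qualification.** No marker will be ranked until staining is validated in our longest-fixed and shortest-fixed blocks, because failed detection would enter the models as cell loss. For NeuN, we will pilot mouse monoclonal Abcam ab104224 at 1:5,000, which can tolerate twenty years of fixation. Rabbit monoclonal ab177487, although adequate at one year, is expected to fail at five or more. Acceptance will require labeled neurons across the cortical layers, irrespective of clonality. At least two antibodies will be compared for each glial target.

**Measurement.** Development time and imaging settings will be constant within each stain, and fields will be averaged per donor.

**Models.** Prolonged fixation lowers NeuN, Iba1 and Nissl intensity but can raise GFAP, so a shared correction or normalization to Nissl could promote the wrong marker. For each stain we will fit:

intensity = b₀ + b₁(decline rate) + b₂(fixation years) + b₃(age at death) + error.

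Markers will be ranked by the magnitude of standardized b₁.

**Checks.** Fixation trends are inconsistent across laboratories, particularly for GFAP. We will plot each stain against duration before interpreting the ranking.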